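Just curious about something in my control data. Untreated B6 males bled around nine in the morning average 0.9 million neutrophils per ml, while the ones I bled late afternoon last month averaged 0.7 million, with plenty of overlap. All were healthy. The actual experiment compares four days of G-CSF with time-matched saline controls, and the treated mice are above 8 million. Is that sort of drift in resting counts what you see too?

Yes, that sort of drift is normal, and both averages are ordinary for healthy B6 males. Three things probably contribute:

1. Time of day matters. Mouse blood neutrophils tend to peak in the first half of the light period and fall toward lights-off, so your difference runs in the expected direction on a standard cycle.
2. Sessions differ. Bleeds a month apart pick up small changes in age, cage disturbance and counter calibration, so you can't assign this gap to the clock alone.
3. Sampling adds noise. Bleed site, handling time and variation between mice can easily account for 0.2 million per ml.

None of this threatens your G-CSF result. Counts above 8 million are roughly nine or more times either baseline, and your time-matched saline controls already account for the daily rhythm. Use those for the statistics and fold change rather than pooling in the older bleeds.

Carry on as planned, keeping the bleed site and the interval after the last G-CSF dose consistent. It also helps to alternate treated and control mice within each session and avoid bleeding just after a cage change, when males often scuffle.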